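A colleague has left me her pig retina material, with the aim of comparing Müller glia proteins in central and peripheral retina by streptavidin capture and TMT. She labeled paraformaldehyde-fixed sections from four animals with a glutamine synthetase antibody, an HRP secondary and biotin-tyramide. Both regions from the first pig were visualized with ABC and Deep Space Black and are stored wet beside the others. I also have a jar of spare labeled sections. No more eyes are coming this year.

That first pig is a quarter of my replication, and writing it off because avidin might mask the biotin would inflate my standard errors by about 15%. This stain is compatible with enrichment from mouse brain once the tissue has been heated in SDS. The likely explanation, that avidin denatures while the covalent tag survives, ought to apply to retina too. I plan to keep the pig.

Still, retina and small inputs are unproven territory. I will split the spare sections, stain half, and check that both halves give comparable recovery at my actual input.

The preparation is the same throughout. I sonicate samples one by one in 50 mM TEAB containing 4% SDS and 1% deoxycholate, then incubate for an hour at 99 °C. After clearing, balancing protein, reducing and alkylating, I halve the SDS concentration and add streptavidin beads. Washing and on-bead digestion give peptides for individual, randomly chosen TMT channels.

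Finally, I want PCA and a heatmap to place each stained sample with its own region. Should both drift the same way beyond normal variation, I will account for staining in the model or leave them out.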